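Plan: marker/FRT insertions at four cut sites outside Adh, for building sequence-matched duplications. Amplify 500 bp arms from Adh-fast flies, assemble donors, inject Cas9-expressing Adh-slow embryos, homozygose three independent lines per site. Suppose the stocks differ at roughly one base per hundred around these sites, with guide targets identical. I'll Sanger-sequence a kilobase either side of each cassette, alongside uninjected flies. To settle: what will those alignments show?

Let's draw the slow chromosome in blue and the fast donor arms in red. At one difference per hundred bases, each 500 bp arm carries roughly five red variants. Our kilobase read covers that arm plus about 500 bp that the donor doesn't contain.

It's tempting to picture the cassette dropping into an otherwise blue chromosome, but the arms are also repair templates. After cutting, the ends are resected, invade the donor and copy from it. End trimming and mismatch repair of the resulting heteroduplex can both replace blue bases with red ones. Would that reach far enough to matter? The nearest difference is typically only about a hundred bases away, while fly conversion tracts commonly run for hundreds. Across twelve lines and twenty-four flanks, we should expect plenty of transfer.

Could the divergence prevent repair instead? One percent may reduce efficiency, but it leaves substantial stretches of identity, and the guides cut either sequence. It won't ensure that the insertions we recover have purely blue flanks.

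So the alignments will most likely show fast-stock variants beside many cassettes, commonest near the cut and becoming rarer towards the outer ends of the arms. Tracts will often differ between left and right and among independent lines at the same site, with occasional patchiness. Some flanks may be entirely slow and others fast across nearly the whole arm. Beyond the arms, we should match the uninjected slow flies. Adh itself stays slow, provided it lies outside the arms and our crosses preserve that chromosome.

We therefore can't assume these lines will give sequence-matched duplications. The clean fix is to amplify the arms from the actual injection stock, ideally isogenic for this region. If we keep the present donors, we need to score every differing base and retain only lines with matching flanks, which may take more than three per site.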